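When polarised confocal Raman microscopy gives different field-off/field-on intensity ratios at different depths in a liquid crystal cell, different anchoring is the natural explanation. In a 6 µm 5CB cell switched at 10 V and 60 Hz and excited at 532 nm, the raw ratio is much larger at the rubbed PMMA surface than towards the bare ITO electrode. Yet this gap is mostly optical, and it largely vanishes on normalising to the 625 cm⁻¹ band of 5CB.

Switching changes how much signal is collected. Even the polarisation-insensitive marker [Fe(bipy)₃](BArF)₂, fixed in the PMMA, loses intensity. A likely but unproven explanation is that the changing refractive index moves or distorts the focal volume, though transmission loss could also contribute.

Use this procedure for 5CB, and start from it in similar cells.

1. Measure through a 0.15 mm coverslip with a 25 µm pinhole. Millimetre-thick glass costs most of the signal and worsens depth resolution severalfold, and the coverslip only reduces this aberration. A 100 µm pinhole cannot distinguish the PMMA from the 5CB.

2. Locate the interface. About 0.5 µm of PMMA spin-coated from ethyl acetate containing 0.326 mM marker works, taking the maximum of the marker's 1486 cm⁻¹ band as zero depth.

3. With polarisation along the rubbing direction, record the orientation-sensitive intensity S near 1605 cm⁻¹ and the reference intensity N at 625 cm⁻¹. Normalise every spectrum and compare R = (S_off/N_off)/(S_on/N_on) between depths.

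The 625 cm⁻¹ band stays constant when the polarisation rotates in the cell plane. Don't assume that it is also insensitive to the out-of-plane tilt that the field causes, since any such sensitivity would bias R.

As a check, run depth scans with the field off and on, and compare only resolved positions inside the liquid crystal, since foci that sample the same material give matching R values whatever the anchoring. If the depth-integrated 625 cm⁻¹ signal changes proportionally much more than the marker's, validate another reference.

Not every depth difference vanishes. With the field off, the normalised 1605 cm⁻¹ band remains weaker towards the bare electrode, consistent with less order there, so use S_off/N_off to assess initial ordering. How far the switching result extends to other mesogens, polyimide layers, twisted cells, other thicknesses or lower voltages isn't established, so measure the optical factor N_off/N_on there too, using that mesogen's own reference band. Raw ratios remain adequate for comparing depths where that factor is the same at each.

Attribute a gap between depths to different reorientation only if it survives normalisation and exceeds the noise.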